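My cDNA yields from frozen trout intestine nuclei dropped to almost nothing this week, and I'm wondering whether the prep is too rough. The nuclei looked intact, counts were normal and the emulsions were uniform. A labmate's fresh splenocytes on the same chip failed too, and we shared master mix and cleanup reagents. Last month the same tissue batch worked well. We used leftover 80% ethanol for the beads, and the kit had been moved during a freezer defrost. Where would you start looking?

I'd start with the shared reagents and leave the prep alone. Fresh splenocytes failed too, your tissue worked last month, and uniform emulsions argue against a clog or wetting failure. These are the suspects, in my order:

1. The leftover ethanol may have been too weak. It loses strength with storage, and a weak wash elutes cDNA from SPRI beads. Make 80% fresh on the day from a well-sealed absolute stock. This is the cheapest to test, though a near-total loss would need it to be substantially off.

2. The kit may have suffered during the defrost, particularly the RT enzyme, template switch oligo or gel beads. This becomes my first choice if it warmed up or the ethanol was only a day or two old. Ask where everything sat and whether it went back at the right temperature. If it's 10x, gel beads belong at minus 80, and the Dynabeads and SPRI beads shouldn't be frozen. Replace anything mishandled.

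3. Something may have been left out of a shared mix, or the cycler program was wrong. Check the run log and remaining reagent volumes, and confirm that the oligo was reconstituted and the right cDNA primers were used.

To separate these, clean up DNA ladder at your usual bead ratio with old versus fresh ethanol, and run both beside the input. Loss with only the old ethanol gives you the answer, while loss with both implicates the SPRI beads or technique. Also run the failed cDNA on a high-sensitivity trace with a known good sample, to exclude a quantification error.

If recovery is fine, run spare fresh cells with suspect and trusted reagents, stopping at cDNA QC. Revisit the trout prep only if control cells work and the nuclei still fail, in which case I'd suspect intestinal RNases before roughness.

Keep any bead supernatants or washes you still have, since lost cDNA may be recoverable, and send the vendor your traces and lot numbers.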